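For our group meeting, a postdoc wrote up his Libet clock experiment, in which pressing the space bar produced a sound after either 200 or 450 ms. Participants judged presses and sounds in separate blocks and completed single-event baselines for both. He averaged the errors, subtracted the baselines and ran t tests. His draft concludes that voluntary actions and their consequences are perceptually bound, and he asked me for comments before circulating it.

Testing corrected means is customary, but it cannot separate binding from occasional reports of the wrong event. Even in separate blocks, such slips draw both means inward by about their rate times the delay, and can do so significantly. I asked him to fit each participant's untrimmed trials as a mixture of their two baseline distributions, placed at the true event times, with weight p on the wrong event. He should compare its AIC with a no-shift model and with causal-inference models of real integration. Meanwhile, the draft can speak only of shifts in reports.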